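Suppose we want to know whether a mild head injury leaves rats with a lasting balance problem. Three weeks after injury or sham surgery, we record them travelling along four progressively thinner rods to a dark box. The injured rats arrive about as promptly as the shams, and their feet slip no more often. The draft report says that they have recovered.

Before you sign that report, ask how each rat reached the box. An unsteady animal might flatten itself, hug the rod and pull itself along at a respectable pace. Feet wrapped around a rod may also have little opportunity to slip.

So fix three categories, and assign every run blind. Walking means stepping on top with the belly off the rod. Crawling means hugging or dragging. Failing means falling, jumping or being rescued.

Now calculate walked runs over attempted runs, leaving failures in. Ask whether each rat walked most of its runs, and compare groups with Fisher's exact test, rod by rod, dividing 0.05 by four. The telling rod could be a middle one or the very thinnest. Only then interpret times and slips within each style. To report no detected impairment, you need similar styles, failures, slips and times on rods that challenge the animals.

Bear in mind that this concern rests on one mouse line, with mixed findings elsewhere. See whether your rats really crawl as fast as they walk on a given rod.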